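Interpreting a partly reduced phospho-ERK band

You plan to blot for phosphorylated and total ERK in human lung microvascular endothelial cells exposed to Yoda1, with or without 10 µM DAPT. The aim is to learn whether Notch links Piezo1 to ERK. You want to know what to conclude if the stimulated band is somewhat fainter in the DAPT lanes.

The upstream signal may be weaker. DAPT added with Yoda1 cuts the calcium response in static cardiac microvascular cells, by around 30% on limited evidence, so check your lung cells.

Record Yoda1-evoked calcium with and without each inhibitor, dosed and timed as for the blot. Unchanged calcium makes this confound unlikely. If it drops, repeat with 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage in the cardiac cells without detectably affecting calcium. Accept pathway involvement only if a blocker that preserves your calcium response also weakens the band. Otherwise, record the result as inconclusive.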